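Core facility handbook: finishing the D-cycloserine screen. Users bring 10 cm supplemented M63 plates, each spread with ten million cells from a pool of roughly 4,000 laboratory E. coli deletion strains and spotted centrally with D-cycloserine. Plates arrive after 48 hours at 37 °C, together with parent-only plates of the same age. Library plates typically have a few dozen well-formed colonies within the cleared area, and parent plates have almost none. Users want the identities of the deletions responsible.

Standard practice is to score at 48 hours, which can miss mutants that remain partly inhibited and grow slowly inside the zone. That problem arises with sulfonamides, whose plates need about a week. D-cycloserine is a cell wall inhibitor from a different class, and its colonies are already well formed, so use the standard schedule.

1. Photograph and score on arrival, because two days is generally sufficient for other drug classes on this medium.
2. Compare library and parent counts, since the parent shows how many colonies arise from spontaneous mutation or fading inhibition.
3. Sequence up to about 48 colonies per plate. The inoculum puts dozens of cells of each strain in the selective band, so real hits can recur.
4. Call genes represented by at least two separate colonies, because single occurrences may be chance.
5. Mix each candidate 1:500 with its parent, repeat the 48-hour assay, and identify four colonies from the zone. Three or four matches strongly confirm it, as such a rare strain would seldom dominate by luck.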